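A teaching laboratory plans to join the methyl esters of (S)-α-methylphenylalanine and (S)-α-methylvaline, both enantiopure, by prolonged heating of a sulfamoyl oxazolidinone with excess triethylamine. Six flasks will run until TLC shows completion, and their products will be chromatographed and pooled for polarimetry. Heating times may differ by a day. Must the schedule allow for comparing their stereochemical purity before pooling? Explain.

Model answer: Chiral molecules will spend a long, variable time in forcing conditions, which can change more than the intended bond and create related forms. With ordinary amino esters, this very procedure can give a diastereomer mixture and doubled NMR signals. That is why they are better converted to a sulfamoyl chloride without base, then coupled cold and briefly.

The probable cause, however, requires an acidic hydrogen on the stereocentre for the base to remove. Each α-carbon here carries a nitrogen, an ester, a side chain and a methyl group. Neither has any hydrogen, so an extra day cannot invert it that way.

No such comparison is needed. Keep the oxazolidinone route, let each flask reach completion, and chromatograph as planned. After the routine identity and purity checks, pool the products and proceed to polarimetry.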